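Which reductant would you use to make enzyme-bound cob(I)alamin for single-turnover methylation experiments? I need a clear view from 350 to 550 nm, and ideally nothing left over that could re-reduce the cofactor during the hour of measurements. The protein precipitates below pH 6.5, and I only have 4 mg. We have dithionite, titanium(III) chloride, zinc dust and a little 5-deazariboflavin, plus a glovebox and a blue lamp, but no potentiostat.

I'd use the 5-deazariboflavin catalytically, with EDTA as the electron donor. The strongly reducing radical disappears when the lamp goes off, and you avoid losing protein on a column after reduction. Deazaflavin does absorb near 400 nm, but 1 to 2 µM contributes only about 0.02.

1. Deoxygenate the buffer and plastics in the glovebox well in advance. Use 50 mM phosphate with your usual salt at pH 7.5 to 8, since Co(I) lasts longer at higher pH. If your stock is in Tris, exchange it thoroughly first. Tris can speed Co(I) decay to Co(II) even without oxygen, enough to matter over an hour, though your enzyme may be less sensitive.
2. Mix 20 to 30 µM enzyme, 1 to 2 µM deazaflavin and 2 to 5 mM EDTA in a sealed microcuvette. At 150 µL, a 50 kDa protein costs about 0.2 mg per run. If your enzyme needs zinc, try oxalate instead of EDTA.
3. Illuminate in 30 to 60 second bursts, keeping the sample cool. Check that the lamp emits near 400 to 420 nm, as a 470 nm LED will work poorly.
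4. Stop as soon as the 390 nm band plateaus and the Co(II) band near 475 nm has gone, to limit the buildup of reduced deazaflavin.
5. Follow one sample for an hour without substrate to measure background oxidation. If it is substantial, compare a second buffer at the same pH as well as checking for oxygen. Then run the reaction, watching 390 nm fall and methylcobalamin appear near 525 nm (nearer 450 nm if base-off).

Close the shutter between readings and avoid continuous diode-array illumination, which can restart reduction and photolyse the product. To test for re-reduction, oxidise part of the Co(I) with substoichiometric ferricyanide and check that it doesn't return in the dark.

If photoreduction stalls, use about 1 mM titanium(III) citrate, then remove it on an anaerobic spin column, accepting some protein loss and reoxidation. Make it from your chloride with excess citrate and neutralise it first, because the acidic stock would precipitate your protein. I'd skip dithionite, which often stops at Co(II) and leaves sulfite that binds Co(III), and zinc dust, which is hard to control with protein.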